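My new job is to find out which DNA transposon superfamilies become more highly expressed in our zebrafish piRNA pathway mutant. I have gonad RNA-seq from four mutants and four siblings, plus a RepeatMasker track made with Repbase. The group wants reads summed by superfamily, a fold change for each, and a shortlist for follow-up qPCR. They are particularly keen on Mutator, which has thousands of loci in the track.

A locus in a repeat track gets its superfamily from whichever library consensus it matched, and that consensus may be misclassified. Every read I sum will inherit the assignment. I could therefore get a reproducible, significant "Mutator" response from sequences that belong elsewhere, and replicates would never expose it. Zebrafish Mutator entries in Repbase have lacked transposase support, so I need to examine our release before grouping anything.

1. I'll trace the loci to their families and extract each consensus.
2. I'll search their six-frame translations against reliable transposases from many Mutator-like (MULE) clades, hAT, P and the other superfamilies. None of the questioned entries can serve as a reference.
3. I'll spend most of my effort on the catalytic domain, profile-aligning candidates to a curated DDE alignment and checking by eye for all three residues in their conserved surroundings. Ambiguous but alignable candidates get a maximum-likelihood tree, and the unalignable ones stay out of it.
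4. I'll note target site duplications, typically 8–11 bp for MULEs, as secondary evidence. Inverted repeats vary too much to decide membership, and a lone zinc finger can't decide it either.
5. I'll accept a family lacking a transposase only when it shares both termini and duplications with one I've validated.
6. I'll query the genome by tBLASTn with a representative of every known clade, then hold those hits to the same standard.
7. I'll run known, divergent MULEs that I kept aside through the procedure. If they fail, my test is too insensitive. Any superfamily missing from related fishes also gets a second look.

Then I can rebuild the groups from validated families and calculate fold changes. Unconfirmed families will be reported individually and can still make the qPCR shortlist under their family identifiers. If Mutator ends up empty, its row will read "none confirmed", with the original locus count in a footnote and no superfamily fold change.

That wouldn't prove zebrafish lack MULEs, since old copies can lose the domain. Nor would it tell me how often other superfamilies are mislabelled, which I can only learn from their own alignments.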